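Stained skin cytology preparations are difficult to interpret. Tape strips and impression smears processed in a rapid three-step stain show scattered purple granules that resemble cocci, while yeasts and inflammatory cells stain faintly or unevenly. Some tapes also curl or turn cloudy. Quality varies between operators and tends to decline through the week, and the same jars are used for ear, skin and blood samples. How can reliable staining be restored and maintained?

The likeliest cause is exhausted, contaminated stain, with precipitate mimicking cocci.

1. Empty, scrub and dry the jars, then refill all three with fresh solutions.
2. Stain a blank slide. Granules indicate precipitate or contamination, so filter or replace the purple stock. True cocci are uniform, whereas precipitate varies in size and focal plane.
3. Keep separate sets for blood and for ear and skin samples. Cap them, and replace at least weekly rather than topping up.
4. Skip the fixative for tapes, since it causes curling and clouding. Put a drop of purple stain under clear tape on a slide, changing brands if clouding persists.
5. Standardise smears: air dry, give five to ten one-second dips per solution, drain between jars, and rinse gently with distilled water.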